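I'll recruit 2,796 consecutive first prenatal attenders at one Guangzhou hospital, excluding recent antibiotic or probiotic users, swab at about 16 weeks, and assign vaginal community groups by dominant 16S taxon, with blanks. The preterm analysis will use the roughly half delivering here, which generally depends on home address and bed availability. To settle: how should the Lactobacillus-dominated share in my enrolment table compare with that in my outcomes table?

The outcomes table loses about half the cohort, which raises the question of selection. For that to move the Lactobacillus-dominated share, delivering here would have to be related to a woman's vaginal community at 16 weeks.

Bed availability months later has no plausible link to that community. Address could track income or migrant status, but these are weak predictors of community group among women already attending the same clinic. Because the subset is half the total, women who stay and women who leave would have to differ by ten percentage points to move the share by five, and neither reason should produce such a gap. Some women in preterm labour may go to a nearer hospital, but preterm births are only roughly 5–7% of deliveries, and redirecting a fraction of them would barely alter the overall mix. Both tables also use the same swabs, exclusions and assignments, so laboratory effects are shared.

That leaves chance. Taking an illustrative share of 75%, the standard error of the difference between a nested sample of about 1,400 and the full cohort is √[0.75 × 0.25 × (1/1,400 − 1/2,796)], or roughly 0.8 points.

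The two tables should show essentially the same Lactobacillus-dominated share, usually within one or two percentage points, with a confidence interval about 1.4 times as wide in the outcomes table.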